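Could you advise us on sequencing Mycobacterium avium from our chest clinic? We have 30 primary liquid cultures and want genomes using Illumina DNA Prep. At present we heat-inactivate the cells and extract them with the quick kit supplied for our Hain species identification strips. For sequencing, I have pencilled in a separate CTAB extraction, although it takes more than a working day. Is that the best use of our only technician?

Pilot your existing kit, GenoLyse, before committing to CTAB. Its alkali separates DNA strands, which ought to prevent tagmentation, yet purified tuberculosis extracts can sequence comparably to CTAB extracts. That evidence is thin and does not cover M. avium.

Split several cultures, including sparse ones, between both methods. Ethanol-precipitate the GenoLyse supernatant, redissolve it, and clean it with an equal volume of AMPure XP beads. Screen by PCR for a roughly 600 bp mycobacterial target, since high yield can conceal unusable DNA. Switch if library concentration, fragment size, mapping and depth are comparable.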